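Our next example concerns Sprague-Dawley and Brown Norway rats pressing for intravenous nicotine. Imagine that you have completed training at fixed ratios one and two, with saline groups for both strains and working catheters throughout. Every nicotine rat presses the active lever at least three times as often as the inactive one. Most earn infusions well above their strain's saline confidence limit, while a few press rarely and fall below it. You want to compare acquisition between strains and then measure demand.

Ordinarily, you would classify the animals now and drop the failures. The weakness of that practice is that it discards rats taking plenty of drug without a lever preference. They might discriminate at higher ratios, so losing them can overstate a strain gap.

Now look at our lever counts. Every nicotine rat already discriminates, which leaves nobody waiting to develop a preference. The only failures are low takers, measured against their own saline controls. So the ordinary practice is right here. Count them as non-acquirers, compare the strains, and raise the ratio for the rest.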